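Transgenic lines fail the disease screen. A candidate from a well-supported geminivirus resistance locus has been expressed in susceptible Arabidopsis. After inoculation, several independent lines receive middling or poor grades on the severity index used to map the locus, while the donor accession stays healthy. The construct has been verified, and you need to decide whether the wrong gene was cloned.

One stubborn symptom may be setting the index. A single gene can reduce virus tenfold and suppress chlorosis yet barely affect curling. Regrade each symptom on its own, blind, without summing or taking the highest. Compare each with susceptible controls, and measure viral DNA by qPCR. Reproducibly lower load plus one reduced symptom in independent lines supports resistance, even when the donor looks far healthier. Record remaining symptoms as incomplete protection. Evidence for this pattern is limited, so check which symptom tracks load in your plants.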